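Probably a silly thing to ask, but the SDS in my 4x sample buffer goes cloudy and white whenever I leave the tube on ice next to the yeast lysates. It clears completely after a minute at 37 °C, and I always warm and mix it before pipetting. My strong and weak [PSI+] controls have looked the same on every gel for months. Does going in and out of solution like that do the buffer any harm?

No, it does the buffer no harm. SDS crystallizes out below roughly 15 °C, and it does so readily at the concentration in a 4x stock. The change is purely physical, so once the tube is clear and mixed, you have the same buffer you started with. A minute at 37 °C is too mild to matter, and months of consistent strong and weak [PSI+] controls bear that out.

The only real risk is pipetting while it is still cloudy, which would give different samples different amounts of SDS. Warming and mixing first, as you already do, takes care of that.

To save yourself the step, leave the buffer on the bench and keep only the lysates on ice. Without reducing agent, it keeps for months at room temperature. If your recipe includes DTT or mercaptoethanol, add it on the day or freeze small aliquots, since those oxidize over time whether or not the SDS precipitates. Once the buffer is in your lysates, keep those off the ice too, so the SDS stays dissolved through incubation and loading.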